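A cell biologist who inhibits plasmin and still finds annexin A2 clipped would naturally assume that plasmin wasn't involved. In serum-grown endothelial cultures, however, a second protease yields a nearly identical fragment. It takes both inhibitors together to keep the protein whole.

A mouse researcher may similarly take a normal beam-crossing time for normal coordination, although an impaired animal can crawl about as fast as others walk. Each measurement holds up because something else has taken over the work.

Users of our facility may face the following decision.

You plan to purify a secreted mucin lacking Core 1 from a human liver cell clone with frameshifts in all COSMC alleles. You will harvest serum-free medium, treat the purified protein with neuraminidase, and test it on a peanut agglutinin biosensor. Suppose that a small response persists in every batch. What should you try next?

With one component gone and only the final material tested, a replacement could be working unseen. COSMC corresponds to plasmin, and the response to the stubborn fragment. You cannot spot the replacement by watching, as you could a crawling mouse, so it takes another deletion. Recloning or subtracting the response could leave Core 1 in your product.

Complete human COSMC knockouts can retain weak lectin binding, probably real Core 1 made with inefficient help from the presumed pseudogene COSMC2. For your line and protein, that remains a possibility to test. Prepare the same mucin from a knockout of the synthase, C1GALT1, and compare equal concentrations. If its response is lower, switch to that line, or also delete COSMC2 in yours and verify that the two preparations match.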